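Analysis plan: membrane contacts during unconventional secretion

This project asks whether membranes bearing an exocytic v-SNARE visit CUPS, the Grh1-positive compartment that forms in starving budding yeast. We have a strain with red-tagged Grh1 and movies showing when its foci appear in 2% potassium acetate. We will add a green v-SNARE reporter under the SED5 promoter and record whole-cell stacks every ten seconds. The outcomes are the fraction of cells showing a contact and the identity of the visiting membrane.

Contacts enter the data only when both structures are visibly labeled. With low expression in acetate, Snc1 rarely forms foci and would give a misleadingly low count, whereas Snc2 remains conspicuous on the reorganized trans-Golgi network. We will therefore score contacts using Snc2, tagged with one N-terminal GFP at its own locus, and analyze any Snc1 movies separately. A companion strain will test the identity of Snc2 puncta against Drs2-3xmCherry. We chose this membrane-spanning marker because peripheral Golgi proteins can detach in starved cells.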